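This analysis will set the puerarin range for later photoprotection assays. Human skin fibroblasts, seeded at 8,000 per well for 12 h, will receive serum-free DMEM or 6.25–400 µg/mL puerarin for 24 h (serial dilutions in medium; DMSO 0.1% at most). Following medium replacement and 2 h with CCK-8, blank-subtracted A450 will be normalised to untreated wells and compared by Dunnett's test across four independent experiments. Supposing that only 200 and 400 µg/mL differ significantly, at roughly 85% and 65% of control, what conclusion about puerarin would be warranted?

Let's ask what separates treated wells from controls besides puerarin. DMSO does, and it rises with dose, so normalisation won't cancel it. However, we would need 0.1% to remove 35% of the signal, and 0.05% to remove 15%. Fibroblasts normally tolerate these levels for 24 hours with little change, so solvent is an implausible explanation. A vehicle control would confirm that cheaply.

Could puerarin react with the CCK-8 reagent? We replace the medium first, leaving little behind, and direct reduction would raise absorbance, whereas we see a fall. Serum starvation is shared by all wells, so it sets the conditions of our comparison without explaining the dose trend.

We can conclude that puerarin lowers the fibroblasts' metabolic viability signal dose-dependently, by about 15% at 200 µg/mL and 35% at 400 µg/mL, after 24 hours without serum. The assay cannot distinguish cell death from reduced growth or metabolism. With no detectable reduction at 6.25–100 µg/mL, that is a reasonable range for our photoprotection assays, taking 100 µg/mL as the ceiling provided its mean is close to control.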